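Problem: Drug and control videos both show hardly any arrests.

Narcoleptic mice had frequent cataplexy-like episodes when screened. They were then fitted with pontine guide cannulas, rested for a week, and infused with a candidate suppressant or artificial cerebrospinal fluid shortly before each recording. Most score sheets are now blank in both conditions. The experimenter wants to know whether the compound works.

These recordings probably cannot tell you. Cannulation plus vehicle infusion can itself cut arrests roughly twentyfold, to under one in three hours. Comparing with screening would credit that loss to the compound, while comparing with vehicle can reveal little except large increases.

Before repeating, assume 5% of the screening rate. That figure rests on little evidence, so measure it by recording mice preoperatively, after recovery without infusion, and after vehicle. Test suppression only once control counts are higher. Habituation and remote infusion are untested remedies worth piloting.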